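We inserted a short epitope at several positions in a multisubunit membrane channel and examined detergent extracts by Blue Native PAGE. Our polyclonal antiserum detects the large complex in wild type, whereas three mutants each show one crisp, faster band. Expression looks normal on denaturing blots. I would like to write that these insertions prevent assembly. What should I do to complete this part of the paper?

The usual reading equates a missing band with a missing complex, but a native blot shows only where antibody binds. Even a polyclonal can recognize a mutant's smaller species and overlook its assembled form. Split each extract between two native blots, probing one with the antiserum and one with anti-tag antibody, each titrated under native conditions. A specific full-size band on either establishes some assembly. Because both can fail, also measure transport or channel currents. Claim impaired assembly or stability only if both probes show just smaller forms and function changes to match.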